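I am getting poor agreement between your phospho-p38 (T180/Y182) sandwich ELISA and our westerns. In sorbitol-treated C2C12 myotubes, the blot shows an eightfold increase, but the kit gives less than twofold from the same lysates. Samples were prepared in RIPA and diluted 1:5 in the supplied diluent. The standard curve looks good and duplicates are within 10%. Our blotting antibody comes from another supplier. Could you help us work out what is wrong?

The likeliest cause is that the treated samples exceed the assay's range, or that RIPA interferes with binding. A good standard curve excludes neither.

Run both lysates at 1:5, 1:10, 1:20 and 1:40, alongside a RIPA blank and control lysate spiked with standard. If treated wells read near the top standard and the fold change grows with dilution, simply dilute further. If spike recovery falls outside 80 to 120%, switch to the recommended lysis buffer, with phosphatase inhibitors. High background also compresses ratios, so subtract the matched blank and compare interpolated concentrations.

If dilution and recovery look fine, run a dilution series on the western, since a faint control band can inflate the ratio. Should the disagreement persist, please send us the raw absorbances, lot number and blot images.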